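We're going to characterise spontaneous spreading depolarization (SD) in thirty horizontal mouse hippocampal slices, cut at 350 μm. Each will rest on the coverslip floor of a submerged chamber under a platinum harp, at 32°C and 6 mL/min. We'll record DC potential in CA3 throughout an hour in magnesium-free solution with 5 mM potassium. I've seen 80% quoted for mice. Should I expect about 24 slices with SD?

You've matched that figure by animal and solution, but it also came from a particular apparatus. Living tissue responds to the conditions that actually reach it, so identical fluid delivered differently can yield a very different frequency of events.

A slice lying on glass receives flow only from above, whereas 80% applies when solution passes along both faces. Expect nearer 20%, or about six slices, though that estimate is rough. Seizure-like events may be scarcer too. Poorer oxygenation is probably responsible, but this hasn't been proved. You might easily conclude that your mice were unusually resistant.

Frequent spontaneous SD takes the right chamber as well as the right species. Raise the slices onto a mesh in a chamber that carries solution above and below at 5–7 mL/min, and 24 becomes a fair forecast. Keep your CA3 electrode and the full hour. Don't turn to young rats to improve the yield, because when submerged they give mostly seizure-like events and virtually no SD, even with both faces supplied.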